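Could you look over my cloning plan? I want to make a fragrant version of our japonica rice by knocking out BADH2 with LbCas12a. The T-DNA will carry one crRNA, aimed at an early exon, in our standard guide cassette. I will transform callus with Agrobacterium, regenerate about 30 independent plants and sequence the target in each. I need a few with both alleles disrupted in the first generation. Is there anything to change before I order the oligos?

The genotypes you will read arise when Cas12a and its crRNA, expressed from the integrated T-DNA, cut the target in callus cells and repair leaves small mutations. A plant regenerated from a cell with both copies altered is biallelic.

Guide layout becomes a concern when several crRNAs have to be expressed together. In stably transformed rice, a compact array with ribozymes only at its ends can edit poorly, even with its own strong Pol II promoter. For that job, you would start with a dedicated Pol II cassette with ribozymes around each crRNA and compare it with the array, since labs' results differ.

Your construct carries one crRNA, so there is no array to arrange and no layout comparison to run. Clone the spacer, verify the plasmid and transform as usual. Sequence across the BADH2 target in every independent plant, resolve both alleles, and keep plants in which both are disrupted, preferably by frameshifts. Go ahead and order the oligos for your standard cassette.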